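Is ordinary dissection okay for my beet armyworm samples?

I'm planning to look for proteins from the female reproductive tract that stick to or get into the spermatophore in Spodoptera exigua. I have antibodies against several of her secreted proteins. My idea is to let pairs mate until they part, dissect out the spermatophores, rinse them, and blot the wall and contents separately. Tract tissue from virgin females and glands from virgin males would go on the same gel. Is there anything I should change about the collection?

Best answer: Your targets are the female's own proteins, and that settles it. Contact with her secretions is what you're studying, so you want a spermatophore that has had the full, normal exposure.

That same contact is a nuisance when someone is trying to work out what the male contributes, or whether a seminal protein gets processed without her staying around. For those questions, you can take the female off five minutes into copulation, and the S. exigua male will finish his spermatophore outside her. Doing that in your project would cut short the very exposure that lets her proteins attach or enter.

So let mating run its course. Note when each pair couples, dissect at a consistent interval after that once mating is over, and rinse and extract every sample alike. Keep both of your reference lanes. The virgin female tract shows that she makes the protein, and the virgin male glands help you spot one that he could have supplied as well. Go ahead with full matings and dissection.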